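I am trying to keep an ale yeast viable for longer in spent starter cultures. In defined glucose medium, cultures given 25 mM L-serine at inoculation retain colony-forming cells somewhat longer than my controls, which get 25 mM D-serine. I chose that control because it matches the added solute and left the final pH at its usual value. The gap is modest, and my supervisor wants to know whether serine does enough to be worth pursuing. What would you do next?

The detail that stands out is that your only baseline contains 25 mM D-serine. In laboratory yeast, D-serine can extend survival at roughly 10–30 mM, though less than L-serine does, while doing nothing detectable at 5 mM. Your modest gap could therefore separate two treatments that both help. The evidence comes from one auxotrophic strain in one medium, so you need to find the threshold for your ale yeast.

1. Start with the most important addition, which is a group with no supplement. Beside it, grow cultures with each isomer at 5, 10, 25 and 30 mM, at least in triplicate.

2. Estimate mean lifespans and calculate three differences per dose, with confidence intervals. L minus unsupplemented is the full benefit that your supervisor is asking about. D minus unsupplemented shows whether your control is active. L minus D, your present figure, is only the advantage of one isomer over the other.

3. Include an osmolarity-matched group, using sorbitol for example, to assess whether added solute contributes. The mechanism of the D-serine benefit is unknown and might also operate with high-dose L-serine.

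4. If a serine-requiring derivative is available, test whether D-serine restores its growth in dropout medium. Failure would exclude nutritional replacement while leaving degradation and other activities possible.

5. Measure pH and acetic acid separately, since one can change without the other. Your normal pH reading does not clear the control, because D-serine can improve survival without shifting pH.

6. If you pursue the mechanism, test one-carbon mutants such as an SHM2 deletion at a dose where only L works, then at higher doses, which can mask a gene's role. Give each mutant its own unsupplemented baseline and confirm that glucose restriction still prolongs its life.

Base your decision on the gain over unsupplemented starters, and repeat the dose series if you move to wort.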